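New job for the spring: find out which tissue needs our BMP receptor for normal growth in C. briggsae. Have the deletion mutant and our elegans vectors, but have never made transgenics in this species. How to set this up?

I'd use tissue-specific rescue from extrachromosomal arrays. Gonad injection works much as in C. elegans, though lines can be harder to get, and many elegans promoters keep their specificity.

1. Practice on the mutant's parental strain, usually AF16. Use a fluorescent co-marker, since rollers distort length measurements.
2. Establish rescue with the briggsae receptor under about 3 kb of its own upstream sequence. This validates the coding region for everything else.
3. Put that coding region, followed by SL2::GFP, under elt-3 for hypodermis, myo-2 for pharynx, vha-6 for intestine, myo-3 for muscle and rab-3 for neurons. Start with hypodermis, where elegans sma-6 acts. I prefer elt-3 because the collagen promoters rol-6 and dpy-7 can express there yet fail to rescue this pathway in elegans. That varies between labs and may not hold for your briggsae receptor, so check by running dpy-7 alongside.
4. Inject 10 to 20 ng/µl of construct with 2 to 3 ng/µl of myo-2::mCherry and carrier DNA to 100 ng/µl. Allow thirty or so animals per construct and aim for three lines. If the mutants inject poorly, use wild type and cross the arrays in.
5. Check expression in the mutant itself, and substitute the briggsae promoter if it is weak or misplaced.
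6. Grow at 20°C and measure about thirty transgenics and thirty non-transgenic siblings per line, blind, 48 hours after L4. Before excluding a tissue, compare co-injected drivers with each alone, especially hypodermis plus pharynx, since a construct that fails alone can still add rescue.

Rescue shows sufficiency. To show that a tissue needs the receptor, add a degron by CRISPR and express TIR1 there. If arrays are too mosaic, use miniMos insertions. Avoid feeding RNAi, because ordinary briggsae strains respond poorly.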